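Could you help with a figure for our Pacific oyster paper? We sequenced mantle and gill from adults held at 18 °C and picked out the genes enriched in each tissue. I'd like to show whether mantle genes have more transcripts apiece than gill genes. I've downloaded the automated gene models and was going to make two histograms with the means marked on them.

First tabulate transcripts per gene across all the models. An abrupt stop at a low or round number may be a pipeline limit, which would usually shrink your tissue difference. If you see one, label that bin "or more" and report each set's fraction there. Leave those genes out of both means, noting that this lowers them, describes only the remaining genes and isn't proven to reduce bias. Compare tissues with those genes removed, then tied highest, and disclose any disagreement. If the tail tapers smoothly, keep everything.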